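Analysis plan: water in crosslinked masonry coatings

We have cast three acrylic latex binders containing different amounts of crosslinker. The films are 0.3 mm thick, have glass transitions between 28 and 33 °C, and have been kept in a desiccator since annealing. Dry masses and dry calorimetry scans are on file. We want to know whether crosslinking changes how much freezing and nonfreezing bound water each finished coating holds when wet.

Weighed pieces will spend seven days immersed in excess deionized water at room temperature before any DSC pan is loaded. Adding water to dry film in the pan, even with thermal cycling, probably allows too little time for penetration. It can eliminate the freezing bound peak and understate total bound water by up to about half, which we could mistake for a crosslinking effect.

Companion pieces will be weighed daily. If they have not plateaued, results will be labeled as seven-day values. Support for this duration comes from few formulations, so any shorter soak will be validated against it.

Soaked pieces will be sealed hermetically, weighed, and heated, cooled and heated between −60 and 60 °C at 5 °C/min. On the next cooling, we will integrate free water near −20 °C and freezing bound water between −40 and −50 °C. Heats will be divided by 334 J/g, a convention that inflates total bound water.

Total bound water equals wet mass minus dry mass minus free water. Subtracting freezing bound water gives nonfreezing water. All values will be expressed per gram of dry polymer.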